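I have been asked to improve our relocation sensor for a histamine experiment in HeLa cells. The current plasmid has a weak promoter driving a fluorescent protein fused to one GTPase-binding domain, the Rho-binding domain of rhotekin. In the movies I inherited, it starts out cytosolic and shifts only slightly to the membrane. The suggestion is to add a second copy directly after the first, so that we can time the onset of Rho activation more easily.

Is there any reason not to double it? Repetition causes trouble with the Cdc42-binding CRIB of WASp, where adjacent copies sit on the membrane before stimulation and a sandwich or dimeric tag is the better choice. My domain comes from rhotekin, though, and repeating that one does improve the sensor. I will clone the direct tandem as suggested. Then I will record the usual baseline in low expressers, add histamine, and calculate cytosolic depletion for each frame as 100 × (1 − after/before), with background subtracted, to see when the response begins.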